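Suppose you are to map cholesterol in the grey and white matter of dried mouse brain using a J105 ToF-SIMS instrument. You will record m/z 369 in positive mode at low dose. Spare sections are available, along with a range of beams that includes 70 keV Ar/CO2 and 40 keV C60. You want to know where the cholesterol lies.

Question 1. Does Ar/CO2, which fragments cholesterol less, give more signal than C60?

No. It gives less, and cerebellar grey matter looks nearly blank despite containing cholesterol.

Question 2. Which beam should come first?

Water clusters should, because they show grey matter reliably. C60 sometimes misses it, with outcomes differing among laboratories.

Question 3. How do you confirm the choice?

Image adjacent unused areas of spare cortex with water and your customary beam, at identical dose in positive mode. If water's lead greatly exceeds the spread between areas, the customary beam under-detects cholesterol, so proceed with water.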